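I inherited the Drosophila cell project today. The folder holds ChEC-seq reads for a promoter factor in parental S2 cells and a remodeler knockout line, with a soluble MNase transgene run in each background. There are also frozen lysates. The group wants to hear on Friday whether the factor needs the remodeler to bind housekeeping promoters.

The knockout might change how much soluble MNase is made and how readily it cuts. Dividing by that could manufacture a difference that survives depth scaling, so I'll blot the lysates and compare scaled controls first.

If the lines disagree, I need an internal ratio: log2(500 bp upstream of the start / 500 bp centered on the transcription end), per gene and library, compared between lines. Both windows share one enzyme dose. Soluble MNase gets its own score, which should stay low and steady. Support comes only from yeast, so I must verify that these ends are unbound and similarly open.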